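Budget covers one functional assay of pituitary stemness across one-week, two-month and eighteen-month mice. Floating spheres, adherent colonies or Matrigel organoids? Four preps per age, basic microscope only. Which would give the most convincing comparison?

I'd choose adherent colonies. They are cheap, easy to count with a basic microscope and give a defensible colony-forming efficiency at low density. Floating spheres can arise by aggregation, while organoid counts depend on matrix and medium, and the factor-rich adult recipe can suppress pup cells enough to hide an age difference. Spheres would be better if differentiation were the main question, and organoids if you needed expandable material. For organoids, you would need to split every prep between complete medium and base with only R-spondin 1, EGF, SB202190 and cholera toxin, checking that this raises pup yield without lowering either adult group's, since it may not suit old cells.

Here is how I'd run the colony assay:

- Dissociate anterior lobes identically, removing the intermediate and posterior lobes. Record viability and total yield, and exclude old glands with visible tumours.
- Treat each independent prep as one replicate. Use separate litters for pup pools, match sexes and process all three ages together on each of four days.
- Seed 2,000, 4,000 and 8,000 live single cells per well of a six-well plate, in duplicate or triplicate. The range should keep every age countable and shows whether colonies scale with input.
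- Use a base such as DMEM/F12 with 5% fetal calf serum, 20 ng/ml FGF2 and 50 ng/ml cholera toxin. Keep one serum lot, feed every two or three days and check the recipe on a spare gland first.
- Fix all ages on the same day, around day seven to ten, and stain with crystal violet. Count blind with a preset threshold, such as 50 cells, and record smaller clusters separately so slow growth isn't mistaken for absence.

Report colonies both per 1,000 cells and per gland, because the expanding endocrine population dilutes stem cells with age. Plot all four preps and analyse log efficiencies by ANOVA with day as a block. Expect to detect large differences, while a subtle one between the two adult groups may remain unresolved.

Primary colonies measure clonogenic capacity under these conditions, so describe the result that way. To add evidence of self-renewal for little extra cost, leave one well per prep unfixed and replate equal cell numbers for secondary colonies. Also check attachment the morning after seeding, since poor adhesion of old cells could masquerade as lost stemness.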